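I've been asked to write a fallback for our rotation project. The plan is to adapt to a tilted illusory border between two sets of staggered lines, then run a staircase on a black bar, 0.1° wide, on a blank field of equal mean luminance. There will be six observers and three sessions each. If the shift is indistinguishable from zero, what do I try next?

Listing the differences between the two screens, I get the border type, which we care about, and everything around it, which we've ignored. Ignored content still counts in adaptation. An aftereffect carries over less well into different surroundings, possibly because what adapts is partly the feature in its context.

For us, the staggered lines are that context, and the blank field takes them away. A zero could therefore be real transfer pushed too low to see. More sessions would only estimate the reduced value more precisely, and I couldn't claim independent mechanisms.

So I'll give the test bar a background like the adaptor's. I'll reuse the lines' orientation, width, spacing and luminance, but run them straight across, shifted by half a spacing. They will cross the bar, so I also need a version with a clear strip 0.5° wide, its line ends jittered by up to 0.3° to avoid making a new contour. The blank field and short orthogonal lines stay in as equal-luminance comparisons. I'll subtract a separate unadapted baseline for each, and ask within observers whether the matched backgrounds give larger shifts.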